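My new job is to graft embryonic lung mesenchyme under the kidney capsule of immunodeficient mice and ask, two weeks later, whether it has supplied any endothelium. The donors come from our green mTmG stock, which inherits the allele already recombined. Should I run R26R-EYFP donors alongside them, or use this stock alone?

Rejection is the first thing people ask about, but these hosts are immunodeficient. I pause instead over calling unlabelled cells host-derived, since classification by exclusion fails whenever labelling skips part of a population. Small tracer injections miss the earliest-born cortical neurons, for example, and get them misclassified.

After a brief Wnt2-CreERT2 pulse, mTmG leaves far more cells unswitched than EYFP does, and can hide a capillary contribution. But that requires recombination to succeed or fail separately in each progenitor. My donors have the switched allele in every cell from fertilisation, so there is no Cre step to escape.

Comparing recombination efficiencies would tell me nothing. I'll use the green stock alone, stain the grafts for endomucin, and score GFP in the vessel lining.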